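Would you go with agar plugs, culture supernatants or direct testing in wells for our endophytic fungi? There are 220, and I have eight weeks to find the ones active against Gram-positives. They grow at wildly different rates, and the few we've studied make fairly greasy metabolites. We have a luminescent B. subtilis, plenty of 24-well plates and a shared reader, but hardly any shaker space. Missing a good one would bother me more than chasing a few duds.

I'd test directly in wells. It needs no shaker, and greasy compounds often stay in the mycelium or diffuse poorly from plugs.

- Grow each fungus on 1 mL of two agars, such as PDA and YES, with separate plates for fast growers and heavy sporulators.
- Set up duplicate sets to test at about 7 and 14 days, or 14 and 28 for slow growers.
- Add the reporter in broth, because in agar greasy compounds can leave a glowing rim of survivors that hides a hit. This is less certain with fungi, so check with your known producers first.
- Buffer the broth, since fungal acids dim luminescence. Read at about 6, 24 and 48 hours alongside medium, inactive fungus and antibiotic controls.

Use a generous cutoff, but prioritise wells at background, since competition alone can dim the reporter. Keep the last three weeks for confirming hits with ethyl acetate extracts of agar plus mycelium. Extract fluffy, water-repellent colonies from the outset, because overlays contact them poorly.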